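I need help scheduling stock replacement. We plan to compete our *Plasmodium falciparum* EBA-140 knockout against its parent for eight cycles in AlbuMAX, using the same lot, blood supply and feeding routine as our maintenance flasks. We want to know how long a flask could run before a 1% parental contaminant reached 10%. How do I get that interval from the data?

Measuring fitness under one condition usually invites caution, since the value may not transfer. Indeed, this knockout seems to lose far faster in human serum than in AlbuMAX, for reasons still unknown, so judging the ligand's importance would take pre-adapted lines competing in both.

Your forecast, however, concerns flasks kept in the very medium being tested. Whatever happens in serum cannot change their takeover time.

Go ahead with AlbuMAX only. Fit the parent's log odds against cycle number to get its advantage, s. Rising from 1% to 10% adds about 2.4 to the natural log odds, so allow 2.4/s cycles of 48 hours, using the upper confidence limit of s.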